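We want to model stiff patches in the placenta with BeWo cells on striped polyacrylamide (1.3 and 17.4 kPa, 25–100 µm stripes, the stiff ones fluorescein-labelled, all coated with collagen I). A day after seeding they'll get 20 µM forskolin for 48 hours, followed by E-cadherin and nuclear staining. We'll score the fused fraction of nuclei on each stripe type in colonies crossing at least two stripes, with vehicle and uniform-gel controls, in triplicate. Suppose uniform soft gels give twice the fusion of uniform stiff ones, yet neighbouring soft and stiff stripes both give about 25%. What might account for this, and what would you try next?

Let's suppose we misread this result despite good controls, and ask what those controls missed. Uniform gels cannot show whether the stripes retained their intended stiffness, since components can mix during casting. That would have to erase much of a thirteenfold contrast, which is plausible at edges but less so in the middle of 100 µm stripes.

Could cells crowding onto stiff stripes explain it? We score a fraction within each stripe type, so unequal numbers alone change only precision. Crowding would have to double local fusion to cancel the difference, and our images would probably reveal that.

Now let's draw the cells to scale. Each is roughly 20–30 µm wide, so a stripe holds only one to four across. We have selected colonies that span stripes, and their junctions transmit tension between soft and stiff regions. Cells can also shift, and one syncytium can cover both.

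Our likeliest explanation is therefore that colonies integrate stiffness over distances larger than these stripes, with movement adding some blurring. If 25% matches the uniform stiff value, stiff anchorage may dominate, whereas an intermediate value suggests averaging. Next we should widen the stripes to several hundred micrometres or more, compare spanning colonies with those confined to one stripe, and score fusion against distance from the boundary. Indentation mapping would confirm the pattern, and live imaging would separate mechanical coupling from relocation.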